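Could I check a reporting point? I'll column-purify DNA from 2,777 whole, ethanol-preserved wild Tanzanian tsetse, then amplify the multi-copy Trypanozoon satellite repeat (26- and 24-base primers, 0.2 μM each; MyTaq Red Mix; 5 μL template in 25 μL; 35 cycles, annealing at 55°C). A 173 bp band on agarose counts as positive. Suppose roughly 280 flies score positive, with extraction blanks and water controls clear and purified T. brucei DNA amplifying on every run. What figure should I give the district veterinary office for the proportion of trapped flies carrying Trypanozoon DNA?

Give them about 10%: 280 of 2,777 flies is 10.1%, with a 95% confidence interval of roughly 9.0–11.3%. That interval treats flies as independent, so it will widen somewhat if positives cluster by trap.

The clear blanks argue against laboratory contamination, the T. brucei control shows that each run worked, and a multi-copy repeat is a sensitive target in column-purified DNA. The thing I'd pause over is using whole flies, since a band could come from an established infection, a recent infected blood meal, or traces picked up from other flies in the catch. Does that alter your figure? It would if you were estimating how many flies are infected or can transmit, and the transmitting fraction is usually far smaller. But you're reporting how many trapped flies carry the DNA, which is what this assay measures.

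I'd write: "Trypanozoon DNA was detected by PCR in 10.1% of trapped tsetse (280/2,777). This measures the presence of parasite DNA, rather than the proportion of flies able to transmit infection."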